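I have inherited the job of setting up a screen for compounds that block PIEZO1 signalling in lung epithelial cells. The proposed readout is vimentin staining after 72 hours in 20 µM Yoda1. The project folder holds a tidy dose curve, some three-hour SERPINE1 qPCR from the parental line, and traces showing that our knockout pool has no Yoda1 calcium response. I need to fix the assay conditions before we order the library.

A calcium trace covers minutes of channel activity, whereas three days of exposure may let a compound act through other routes. Yoda1's slow effects often disappear without PIEZO1, even at four days, but late proteins can also be only partly reversed while early transcripts are clearly attenuated. The literature is mixed, so I must find out in this line. If much of the vimentin signal survives knockout, even a perfect channel blocker could look weak in my screen.

First, I'll plate knockout and scrambled-guide cells side by side, each with time-matched vehicle, in at least three independent experiments. I'll compare their baselines too.

Second, I'll genotype the pool, keep passages low and confirm calcium loss at every passage used, up to my highest dose. Without that, I couldn't interpret a leftover signal.

Third, I'll check that ATP still raises calcium and EGF still induces the markers, so that generally unresponsive cells don't fool me.

Fourth, I'll measure early SERPINE1 and late vimentin across several doses. The existing curve doesn't establish specificity, since other routes can be dose-dependent too.

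Fifth comes the calculation that decides the assay. For each endpoint and dose, the retained fraction is R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero is full dependence and one is none. I'll report intervals, because weak control responses make R unstable, and test the genotype-by-treatment interaction with experiment as a block.

Sixth, I'll confirm with siRNA and use an intracellular chelator to test whether the early response needs calcium.

I'll build the screen on a dose and readout with a strong control response and low R, even if that means giving up vimentin. Any residual needs validated null clones before I label it off-target, because the pool may still contain functional cells. The library order can wait for the R values.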